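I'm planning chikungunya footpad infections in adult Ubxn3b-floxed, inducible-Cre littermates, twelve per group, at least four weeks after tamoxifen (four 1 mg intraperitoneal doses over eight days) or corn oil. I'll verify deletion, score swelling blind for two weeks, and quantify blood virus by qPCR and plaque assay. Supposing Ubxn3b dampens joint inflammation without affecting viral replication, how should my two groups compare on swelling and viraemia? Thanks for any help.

Let's draw two curves against time, one for blood virus and one for foot swelling. In adult mice on the usual C57BL/6 background, viraemia peaks in the first few days, and infectious virus largely disappears within about a week. Swelling typically shows a small early rise around days two to three, then a larger peak around days six to eight, driven by infiltrating monocytes and CD4 T cells. Because that peak depends so heavily on the host response, we can change its height without changing viral load.

Now let's ask what else separates our groups. Only one receives tamoxifen, which can alter immune responses, and Cre activation can itself stress dividing marrow cells. To mislead us, those effects would have to remain strong enough to shift swelling at least a month after a modest 4 mg course. By then the drug has largely cleared and acute marrow effects should have recovered, so a substantial contribution is unlikely. Tamoxifen-treated Cre-positive mice without the floxed allele would check both, but we needn't change our prediction.

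We might also wonder whether body-wide deletion could impair immune clearance even though replication is untouched. That would mainly lengthen the tail of the blood curve, since the early peak precedes most of the antibody response. Nothing in our premise requires such a defect, and our two assays help here, because lingering RNA alone wouldn't establish continuing infectious viraemia.

So we expect the tamoxifen-treated, Ubxn3b-deleted mice to have greater footpad swelling than the corn-oil controls, most clearly around the main peak at roughly one week, and possibly slower resolution. Acute viraemia should be similar between groups by both qPCR and plaque assay. More swelling at comparable viral loads would support Ubxn3b restraining inflammation independently of replication.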